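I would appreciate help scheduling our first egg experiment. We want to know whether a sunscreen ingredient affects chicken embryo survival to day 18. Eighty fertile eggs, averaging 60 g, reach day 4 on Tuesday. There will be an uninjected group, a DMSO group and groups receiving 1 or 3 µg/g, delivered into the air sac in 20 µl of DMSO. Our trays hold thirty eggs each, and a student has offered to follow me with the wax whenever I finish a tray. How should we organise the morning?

Survival after this kind of injection can depend on how long each egg stays upright, with even a few minutes reported to increase deaths. A day 4 embryo floats on top of the yolk, which probably puts it directly under the concentrated DMSO. Waxing finished trays would leave your first eggs exposed longest, and their deaths could be blamed on the sunscreen ingredient.

Have your student seal each egg as you withdraw the needle and lay it on its side within seconds. Pick up another only when that one is down.

Beforehand, candle, mark the air sacs, randomise, interleave the groups and melt the paraffin. Concentration is dose × egg mass ÷ volume, so prepare 3 and 9 µg/µl. Disinfect, drill and dispense onto the intact inner membrane. Incubate horizontally in random positions at 37.5°C and 60% humidity, turning every six hours.

This advice comes from bench experience without controlled testing, so first compare DMSO with no injection in spare eggs. If the ingredient appears harmless, confirm that it reached the tissues at both doses.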